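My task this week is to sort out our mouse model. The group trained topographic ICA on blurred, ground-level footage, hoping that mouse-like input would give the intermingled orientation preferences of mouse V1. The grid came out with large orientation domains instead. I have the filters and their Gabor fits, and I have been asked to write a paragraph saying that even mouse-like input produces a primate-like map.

I can't claim that from the grid. It would count as a cortical sheet only with smooth global retinotopy, and this algorithm keeps receptive fields together only locally. Differently tuned domains may overlap completely in the image.

I will remove the bad fits and display each unit at its fitted center, colored by orientation, with no smoothing. Then, for each of four, five or six equal orientation classes, I will bin its M centers into B ≈ M equal cells and take D = Σ p log(pB) over occupied cells, p being the cell's fraction. My reference is 10,000 uniform random sets of M points in that region. A typical or unusually low D argues against a primate-like map. A high one needs checking against shuffled orientations, because uneven placement alone can raise it.

Most likely the domains will vanish. I must not then announce that we have modeled the mouse after all, because mouse cortex lacks the domains that our grid has. In that case my paragraph will say that the model matches neither animal.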